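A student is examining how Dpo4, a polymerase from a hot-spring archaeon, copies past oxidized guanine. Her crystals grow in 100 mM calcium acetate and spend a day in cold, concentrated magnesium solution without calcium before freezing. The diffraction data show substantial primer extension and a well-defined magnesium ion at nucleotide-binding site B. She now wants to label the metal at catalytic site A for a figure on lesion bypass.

1. Do her observations establish magnesium at A?

No. Extension records the whole soak, and B can exchange completely while A remains roughly three-quarters calcium.

2. What should she model first?

She should refine calcium and magnesium as alternatives, starting at 0.7 and 0.3, capping their total at one and keeping B-factors close to the ligands'.

3. Must Dpo4 retain that much?

No. The estimate comes from one crystal form of another polymerase. She should vary the starting ratio and check for anomalous signal or excess density over a magnesium-only model.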